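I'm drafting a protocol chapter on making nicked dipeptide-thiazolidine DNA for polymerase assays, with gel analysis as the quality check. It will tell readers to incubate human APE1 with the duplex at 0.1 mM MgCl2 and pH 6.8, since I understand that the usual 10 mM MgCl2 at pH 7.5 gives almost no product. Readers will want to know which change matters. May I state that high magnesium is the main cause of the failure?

Yes. For this adduct, 10 mM MgCl2 abolishes detectable incision even at pH 6.8, while pH 7.5 with little magnesium only lowers it. You can write, "High magnesium is the main obstacle to incision of this adduct by APE1, and higher pH makes a smaller contribution." Add that micromolar enzyme does not rescue the standard reaction.

Have readers run the two buffers side by side on their own duplex at 30°C, taking account of EDTA in their stocks. In the low-magnesium mixture they should titrate to saturation, around 10–20 nM APE1 for 6 nM DNA, and repeat the titration at any new DNA concentration. After that, yield comes from waiting, so recommend a 5–40 minute time course.

For quality control, ask for loss of the adduct band, with no loss when enzyme is omitted or 10 mM EDTA is added. Abasic and undamaged duplexes belong on the same gel. Require a 3′-labelled fragment migrating more slowly than the abasic product, which shows that the peptide is retained.

Keep the causal sentence, and put the magnesium warning beside the recipe.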